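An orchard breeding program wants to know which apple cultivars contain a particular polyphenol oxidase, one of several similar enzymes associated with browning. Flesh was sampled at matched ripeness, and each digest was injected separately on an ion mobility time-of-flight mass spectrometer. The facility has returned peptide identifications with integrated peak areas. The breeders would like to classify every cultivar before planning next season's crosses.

The conventional rule accepts any protein with two unique peptides, which assumes that a missing protein yields almost none. Within a close family, however, samples lacking the gene can yield several. Defining absence as zero peptides rests on the same faulty assumption. A better rule follows from how the signal forms.

A peptide's area sums contributions from every protein containing it, plus any background. To remove the relatives' direct contributions, keep only peptides exclusive to the target and locate them on the mature enzyme.

Some stretches are never detected, so missing them says nothing. The informative region is therefore the S residues covered by exclusive peptides in at least one cultivar. If a cultivar covers n of them, its coverage is C = 100 × n / S.

An intact enzyme supplies all its peptides, while background supplies scattered traces. Because peptides ionize differently, each must be compared with itself across cultivars. Choose k non-overlapping exclusive peptides spanning the region, inspect each, and calculate A = summed areas / k, counting undetected peptides as zero.

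Presence should raise C and A together, so plot them and put cutoffs in the gap, ideally locating background with a known negative. Nearly full, uniformly strong signal implies presence. Incomplete, faint signal implies probable absence. Other combinations remain unresolved, and intense partial signal may reflect a fusion, truncation or divergent allele.

A poor injection also lowers both values, so verify that they hold steady for an abundant relative expected in every cultivar. Very low expression can mimic gene loss, and the rule has limited validation, with areas only expected to behave like counts. Check representative cultivars by genomic sequencing, full-length transcripts or a specific antibody.

The argument requires clear positives and enough peptides, and a continuum supports only abundance reporting. It also requires separate runs. Mixed tandem mass tag batches can give negatives nearly full coverage, leaving intensity against same-batch negatives, independently confirmed, as the test.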